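Cover the place where a probe binds, and an abundant molecule looks rare. Inside the nucleus, HIV capsids wear a coat of the host protein CPSF6, which keeps antibodies off. You might think that the capsid had gone, but suitable treatment to uncover it brings the staining back.

Or take amyloid-beta mixed with an amphipol polymer. It can form plentiful fibrils while the dye that reports them barely brightens, possibly because polymer blocks the dye's grooves. Both times, the material is still sitting where the signal is missing.

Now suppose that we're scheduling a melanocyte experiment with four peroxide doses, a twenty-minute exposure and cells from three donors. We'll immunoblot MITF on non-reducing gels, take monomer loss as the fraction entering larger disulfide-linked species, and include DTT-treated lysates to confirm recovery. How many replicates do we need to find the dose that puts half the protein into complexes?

Before counting replicates, notice that we're measuring a disappearance, through binding, after a treatment that modifies the target. Anything obscured gets scored as having left. Oxidised MITF monomer is our dim capsid or dark fibril, its epitope probably masked by a modification nobody has identified. We would overestimate complexes, and replication would only tighten the wrong answer.

Can we just uncover it, as with the capsid? Here the uncovering agent also dismantles the complexes, so the band returns either way. Most MITF can have been monomer-sized all along, invisible until reduced. You must separate first and reduce afterwards. Block thiols before lysis, run a non-reducing lane, give the excised strip 500 mM DTT at 65 °C for 15 minutes, and run it across a second gel. On this diagonal blot, divide the MITF released from larger species by that amount plus the monomer on the diagonal. Choose your replicate number from a pilot of that semiquantitative fraction.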